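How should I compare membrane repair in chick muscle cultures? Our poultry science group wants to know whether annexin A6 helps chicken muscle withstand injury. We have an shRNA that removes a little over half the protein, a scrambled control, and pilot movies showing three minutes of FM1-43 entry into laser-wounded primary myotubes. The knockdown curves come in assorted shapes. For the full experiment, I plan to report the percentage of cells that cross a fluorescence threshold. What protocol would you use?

Best answer: Make your main endpoint whether each cell is still there an hour later. Partial depletion can leave about half the traces creeping upward or leveling off very high, probably because cells retain different amounts of protein. A threshold hides that uncertainty, while counting only obvious failures can understate the defect.

1. Check fusion, which annexin depletion can prevent. If it fails, transduce about eight hours after starting differentiation. Measure knockdown in myotubes by immunofluorescence, since blots include unfused myoblasts.
2. Use gridded glass. Photograph each field, note its code, and number the targets and some neighbors to leave unwounded.
3. Wound the targets in turn in 2 mM calcium, over about one square micrometer, at a dose most controls survive.
4. Image every one to two seconds for a few minutes. Expect controls to level off at roughly 80 seconds, but confirm this in chick cells. Using controls with and without calcium to set boundaries, call low plateaus repaired, large continuing rises unrepaired, and everything else undetermined.
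5. Rephotograph the fields one hour after wounding. Mark every numbered cell attached or missing, whatever its trace showed. Never discard a missing cell from the analysis.
6. Divide missing wounded cells by all wounded cells. Compare knockdown with scrambled, aiming for about 100 cells each across five independent experiments, and show the three dye categories alongside.

Detachment only stands in for death. Confirm that unwounded neighbors stay in both groups, apply a viability dye to remaining cells, and establish specificity with a second shRNA or rescue. The endpoint is unsuitable if knockdown weakens adhesion or dead cells stay stuck, and it misses slow but successful repair.

This approach rests on one human line and one shRNA, and other labs' results are mixed, so check that clearly unrepaired traces predict loss in your cultures. If your curves separate cleanly, kinetics may be enough.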